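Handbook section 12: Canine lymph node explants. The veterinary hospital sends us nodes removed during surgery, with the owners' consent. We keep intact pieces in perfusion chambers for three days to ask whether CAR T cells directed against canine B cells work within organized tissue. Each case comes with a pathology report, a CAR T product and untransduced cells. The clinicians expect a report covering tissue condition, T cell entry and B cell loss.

This procedure rests on limited work with human tissue from one laboratory. Before relying on it for dogs, compare retention and viability with both mounts named in step 2.

1. Cut four 3 mm cubes per chamber and analyze matched pieces immediately. Each animal needs its own baseline for cell number, viability and subsets.
2. **Embed the cubes in 300 µL of 0.5% agarose at 40 °C, and leave out the collagen sponges.** This choice matters most. With sponges, lymphocytes drift into the medium, probably because little anchors them, and viability declines.
3. Fit the solidified gel between the adaptors with 10 mL of medium. Cycle 3 mL in and out at 1 mL/min, with five-second pauses, to keep refreshing the medium around the tissue.
4. Calculate a 1:1 dose as total tissue cells × B cell fraction, because nodes vary. For instance, 10 million cells at 30% call for 3 million T cells.
5. At 24 hours, add CFSE-labeled CAR T cells to one chamber's medium and untransduced cells to another's. **Keep the tissue embedded.** Pore size would predict exclusion, yet in human tissue a few CAR T cells gain entry and deplete B cells.
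6. At 72 hours, dissociate two cubes and stain with Annexin V, DAPI and subset markers. Compare live B cells between chambers, since the untransduced control accounts for losses unrelated to the CAR.
7. Section the remaining cubes to distinguish true entry from surface attachment. Examine many fields, because labeled cells may be well under one in a hundred.
8. Count cells in the medium and divide tissue cells by the combined total to reveal washout. Normalize viability and subset frequencies to baseline to reveal deterioration.
9. Report entry and killing separately, since one need not track the other. State that neither is known to predict the dog's response to treatment.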